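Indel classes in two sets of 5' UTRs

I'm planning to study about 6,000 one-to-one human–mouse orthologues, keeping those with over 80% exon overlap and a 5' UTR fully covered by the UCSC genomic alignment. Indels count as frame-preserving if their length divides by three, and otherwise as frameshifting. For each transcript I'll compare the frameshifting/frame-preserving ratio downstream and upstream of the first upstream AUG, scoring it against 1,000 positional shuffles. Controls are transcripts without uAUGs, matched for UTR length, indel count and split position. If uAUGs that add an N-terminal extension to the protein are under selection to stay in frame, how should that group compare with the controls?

Let's draw the uAUG with the main start codon to its right. Between them, a frameshifting indel puts the extension out of register, while a multiple of three usually just adds or removes residues. To the left, frame is irrelevant.

Now we ask what each processing step adds. The aligner can merge, split or move gaps, changing their apparent lengths. To manufacture our signal, though, it would have to favour multiples of three specifically downstream of these uAUGs. The UCSC nucleotide alignment knows nothing about reading frames, and the controls pass through it too, so its errors should mostly blur a difference. Shuffling keeps each transcript's indel lengths, while matching the split position accounts for general trends near the coding sequence.

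Sorting transcripts into classes could do more. If we required the uAUG to be in frame in both species, the intervening indels would have to sum to a multiple of three even without selection. Your stated filters don't require that, so we avoid the circularity by assigning the class in one species.

We should therefore expect the extension group to have a lower frameshifting to frame-preserving ratio downstream than upstream, with shuffle scores shifted towards depletion relative to the controls. The controls should sit near their shuffled expectation. Individual UTRs carry few indels, so the evidence will be a shift across the group, probably a modest one.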